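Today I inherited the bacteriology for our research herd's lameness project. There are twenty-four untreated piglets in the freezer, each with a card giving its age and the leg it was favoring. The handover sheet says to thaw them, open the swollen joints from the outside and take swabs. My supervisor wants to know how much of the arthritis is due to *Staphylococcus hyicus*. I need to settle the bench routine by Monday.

The organism I am counting normally lives on the surface I have to cut through. My instinct is just to scorch that surface, but bacteria tucked into creases could survive, and thawing may give them time to multiply. I would end up blaming them for arthritis.

So the essential addition is 70% alcohol before the burner. I will thaw cold, remove grime, apply the alcohol and let it evaporate. Once the bottle and wipes are on another bench, I will flame for 2–4 seconds, use a new sterile blade, and swab the joint lining without brushing the skin.

I should still expect perhaps one mixed plate in three. Wherever possible, I will therefore take a sound-looking opposite joint first, followed by the two worst. If *S. hyicus* turns up similarly in both groups, its presence cannot answer our question. I will need substantial pure growth with lesions, or histology, especially as some controls could be infected.

The benefit is not firmly established, so I will log mixed cultures per joint sampled from day one.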